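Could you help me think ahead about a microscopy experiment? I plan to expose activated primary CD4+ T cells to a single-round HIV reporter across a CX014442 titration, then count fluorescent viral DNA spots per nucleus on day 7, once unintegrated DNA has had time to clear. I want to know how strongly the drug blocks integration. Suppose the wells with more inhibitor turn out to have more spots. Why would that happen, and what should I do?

In these cells, untreated cultures lose copies sharply between days 3 and 7, while copies hold steady with CX014442 above its IC50. Imaging also counts unintegrated DNA, and its day 7 curve can run backwards. The likely, though unproven, cause is that reporter-expressing cells are outgrown while cells with drug-silenced proviruses keep pace.

Run Alu-LTR qPCR on both days, taking background-corrected day 3 copies per cell as your working estimate. Divide day 7 by day 3 for vehicle and each dose. If those ratios differ, quote inhibition from day 3.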